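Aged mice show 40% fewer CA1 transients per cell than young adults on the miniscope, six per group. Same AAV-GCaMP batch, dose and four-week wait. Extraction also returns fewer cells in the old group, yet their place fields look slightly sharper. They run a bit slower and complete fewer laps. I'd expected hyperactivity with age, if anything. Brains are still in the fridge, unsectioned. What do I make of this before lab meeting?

I'd present this as fewer detected transients, with an age effect still unproven. The likeliest contributor is behaviour, because CA1 activity rises with speed and fewer laps mean fewer place field crossings. Recalculate rates during running only, in matched speed bins and with equal lap counts, using mice as replicates. If the gap closes, behaviour largely explains it.

Next comes detection. Weaker expression or poorer optics in old tissue would lose small events and dim cells, leaving mostly strong in-field bursts. That could give you fewer cells, fewer transients and sharper fields together. Compare noise and event amplitudes, then add noise to the young movies until they match and rerun extraction. Slower running also sharpens fields, since the indicator's decay smears over less track.

Section the brains now, moving them to PBS with azide if they're still in fixative. Compare native GCaMP brightness, filled nuclei, lens placement and gliosis under identical settings. Image a red channel too, because lipofuscin can pass for labelling.

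If the difference survives all that, it may well be real. Ageing hyperactivity is best established in CA3, and CA1 findings are mixed. For lab meeting, show rate against speed and signal-to-noise for each mouse, with electrophysiology as the follow-up if it stays ambiguous.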